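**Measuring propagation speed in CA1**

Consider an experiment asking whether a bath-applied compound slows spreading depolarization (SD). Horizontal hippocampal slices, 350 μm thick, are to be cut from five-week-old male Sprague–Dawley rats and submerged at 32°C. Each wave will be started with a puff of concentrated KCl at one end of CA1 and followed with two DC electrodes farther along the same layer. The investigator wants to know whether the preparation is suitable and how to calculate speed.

Use the rats and the existing chamber, and calculate speed as electrode separation divided by the difference in arrival times.

The choice of animal and chamber becomes critical when SD must arise unprovoked. During an hour submerged in 0 Mg²⁺/5 mM K⁺, slices from young male rats of this strain seldom if ever generate it, even when perfused on both sides. Young C57BL/6 mouse slices usually do, provided that solution passes beneath them as well as above. In the present design, however, the KCl puff initiates the wave. Rat hippocampus supports SD evoked in this way, so its low spontaneous rate is no reason to change species.

Align both electrodes with the direction of travel, beyond the region directly depolarized by the puff, and measure the distance between them. Define arrival identically at each, for example as the time at which the negative DC shift reaches half its peak. Express speed in millimeters per minute. Hold the puff settings, temperature and flow constant between compound and vehicle groups, and carry out the comparison in rats as designed.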